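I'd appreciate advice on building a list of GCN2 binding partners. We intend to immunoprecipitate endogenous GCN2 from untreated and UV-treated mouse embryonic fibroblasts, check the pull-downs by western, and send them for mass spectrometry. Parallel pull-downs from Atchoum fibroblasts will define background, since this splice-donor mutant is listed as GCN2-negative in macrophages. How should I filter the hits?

Change the background sample before you filter anything. Atchoum fibroblasts make GCN2 protein, both at rest and after UV, whatever the macrophage listing says. Your antibody could therefore capture bait in the control, and you could discard real partners as background.

Obtain Eif2ak4^(tm1.2Dron) fibroblasts, whose exon 12 deletion leaves no detectable GCN2. Blot inputs from both mutants under both conditions alongside titrated wild-type lysate, using a total GCN2 antibody that binds outside any skipped exons. Then rank candidates by reproducible enrichment in wild-type pull-downs over the matching deletion pull-downs.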